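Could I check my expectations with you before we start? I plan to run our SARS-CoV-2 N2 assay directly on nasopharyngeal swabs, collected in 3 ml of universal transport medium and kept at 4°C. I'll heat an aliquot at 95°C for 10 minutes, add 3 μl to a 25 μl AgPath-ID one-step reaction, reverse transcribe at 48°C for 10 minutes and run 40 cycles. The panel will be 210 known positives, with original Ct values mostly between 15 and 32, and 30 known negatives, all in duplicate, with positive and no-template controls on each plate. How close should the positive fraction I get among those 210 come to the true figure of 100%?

I start from what makes the signal: probe cleavage as a short N2 fragment is copied. The RNA needs to be accessible but not pure or full length, and heating should open the virions. Without viral RNA I would expect flat traces, since human material should not cleave this probe. Contamination could mimic a positive, but your negatives and no-template controls would reveal it if it were common.

What could hide a real signal? I wonder first about inhibitors and RNases in the crude fluid. Three microlitres is only 12% of the reaction, from a swab already dispersed in 3 ml, and heating denatures many interfering proteins. Some RNases survive, but a target of about 70 bases tolerates considerable fragmentation. I would roughly allow one or two cycles for these effects, with more in an occasional mucous or bloody specimen. Losing much of this panel would take a penalty several cycles larger, which seems unlikely.

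Then I consider the smaller input. If the original extraction delivered the equivalent of 15 to 20 μl of medium per reaction, using 3 μl costs about 2.5 cycles. Adding the two penalties, an original Ct of 25 becomes roughly 29, and 32 becomes roughly 36. That is generally still detectable, although weaker specimens will approach a few copies per well, where duplicates disagree by chance.

I therefore expect you to come close to 100%, roughly 95%, or about 200 of the 210, with 90 to 98% plausible depending on the weak tail and whether one positive duplicate counts. Nearly everything originally below Ct 30 should be detected, with misses concentrated around 32 and above. I would run it as planned and report detection by original Ct band.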